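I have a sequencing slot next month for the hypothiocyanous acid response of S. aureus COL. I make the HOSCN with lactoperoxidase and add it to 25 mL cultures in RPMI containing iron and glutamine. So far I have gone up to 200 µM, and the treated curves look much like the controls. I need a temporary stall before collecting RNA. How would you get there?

Curves like yours arise because the effect of HOSCN depends on the medium. COL barely slows in supplemented RPMI even at 250 µM, whereas in LB, which you might expect to quench the oxidant, 135–250 µM stalls it for roughly one to two hours. Enzymatic stocks are dilute, so change to LB before chasing higher doses.

The cause is unknown and the evidence covers just this strain, so first try your top dose in both media from one batch. If neither culture slows, check the stock.

Use fresh HOSCN with the enzyme filtered out, and quantify it by 2-nitro-5-thiobenzoate bleaching. For a 1 cm path, molarity is ΔA412 × dilution factor / (2 × 14,150). Split three independent LB cultures at an OD540 of 0.5, add 0, 95, 135, 175, or 250 µM in matched volumes, and follow growth for four hours.

Choose a delay that outlasts sampling, probably 175 µM for a 30-minute harvest. Before sequencing, confirm that merA is induced and viable counts have not dropped below pretreatment levels.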